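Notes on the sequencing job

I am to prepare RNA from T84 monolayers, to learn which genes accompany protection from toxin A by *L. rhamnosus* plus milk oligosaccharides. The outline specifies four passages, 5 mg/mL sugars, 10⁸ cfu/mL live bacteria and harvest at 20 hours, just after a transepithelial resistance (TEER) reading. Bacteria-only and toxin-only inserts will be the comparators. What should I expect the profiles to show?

The outline treats the bacteria like a drug, where a generous dose ought to give a clear signal. But this dose grows. With anything that grows during an experiment, the amount added mainly decides how far it has left to go. If it starts near the limit, feeding it can make little difference by the end.

So my fed and unfed cultures will probably finish about equally dense. That can't be the whole story of protection, since some species grow well and protect nothing. Still, it is known for one strain of this species on this cell line that the combined benefit disappears above 10⁷ cfu/mL. I should expect profiles of damaged, heavily colonised cells. I could easily label those changes a protective programme, with no protected monolayer in the set.

Before extracting anything, I'll run a resistance-only plate built around 10⁵ cfu/mL, going tenfold from 10³ to 10⁸, with and without sugars, and adding toxin two hours after treatment. Sugars alone get their own inserts. I'll sequence at the inoculum where the pair most clearly beats the summed single treatments, after repeating that result.

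I can't shorten this by checking TEER without toxin, because overdosed cells pass that check. Nor will I steer by acidity, since the cultures I want may well be at pH 5.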